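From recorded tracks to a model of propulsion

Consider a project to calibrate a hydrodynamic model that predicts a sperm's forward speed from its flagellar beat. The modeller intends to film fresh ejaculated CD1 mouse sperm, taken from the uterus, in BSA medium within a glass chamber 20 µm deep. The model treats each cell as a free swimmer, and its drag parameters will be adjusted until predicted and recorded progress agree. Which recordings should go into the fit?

The fit needs cells that are actually free, and plain glass supplies few. Even in BSA, roughly three in four fresh ejaculated sperm are held by the head at least part of the time, although epididymal sperm rarely are. A held cell beats while going almost nowhere, so the fit would absorb the tether into its drag parameters. Discarding such tracks would calibrate the model on the minority that stayed loose. Whether the attachment comes from seminal secretions, as it might, or from something in uterine fluid, the practical task is to find a surface that lets cells swim.

Apply 0.5% (w/v) agarose in purified water to slides and coverslips, dry overnight, and assemble at 20 µm. The benefit has to be measured rather than assumed. Load one fresh uterine sample into both coated and original chambers, using the same medium and depth, and tally attached heads among about 200 motile sperm in each. Check that beating is equally vigorous, especially as the beat is the model's input. Calibrate on tracks from the coated chamber once it shows little attachment, and state the attached fraction with the fitted parameters.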